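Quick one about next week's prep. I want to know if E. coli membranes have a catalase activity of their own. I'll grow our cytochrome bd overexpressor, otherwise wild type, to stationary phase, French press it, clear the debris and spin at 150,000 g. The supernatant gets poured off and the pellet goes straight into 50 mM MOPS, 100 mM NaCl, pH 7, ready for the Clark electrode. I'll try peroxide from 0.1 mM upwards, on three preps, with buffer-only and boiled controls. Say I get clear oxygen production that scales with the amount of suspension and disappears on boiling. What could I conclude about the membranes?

Oxygen production that scales with suspension and disappears on boiling indicates a heat-labile catalyst, but does not locate it. This strain retains both soluble catalases, KatG and KatE, and KatE is strongly induced in stationary phase. The pellet is unwashed, so it carries supernatant between the membranes, along with protein adsorbed to them or trapped in vesicles during pressing. Large catalase oligomers can also partly sediment at 150,000 g.

The likely carryover is ample. A wet pellet could retain roughly a percent or more of the soluble fraction, and catalases are so fast that nanomolar amounts give clear electrode signals. Peroxide crosses membranes readily, so trapped enzyme also contributes. This contamination would scale with suspension, vanish on boiling and recur in all three preps.

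The result would therefore show only that the crude pellet contains catalase activity, most likely largely from KatE and KatG. It would not establish an activity belonging to the membranes or to cytochrome bd. The decisive preparation is from a katE katG double mutant, comparing bd overexpression with a bd-deficient control. Meanwhile, repeated washes and gradient flotation, tracking catalase against a cytosolic marker, would be informative, although activity surviving washing could still be trapped inside vesicles.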